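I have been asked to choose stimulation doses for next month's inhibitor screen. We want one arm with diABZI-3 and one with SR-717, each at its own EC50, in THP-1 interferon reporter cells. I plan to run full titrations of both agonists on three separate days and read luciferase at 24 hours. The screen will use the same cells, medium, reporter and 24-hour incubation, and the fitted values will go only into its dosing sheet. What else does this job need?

I would want an earlier reading if I were claiming a general potency ratio, because diABZI-3 pulls much further ahead of SR-717 between 8 and 24 hours in these cells. Carrying its 24-hour EC50 into a shorter assay would also mislead me.

Here, though, the titration and the screen share their conditions and stopping time. I need the concentration of each agonist that gives half its maximal signal at 24 hours, and my plan measures exactly that. I will fit the 24-hour curves, label the EC50s accordingly, and use them as the doses.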